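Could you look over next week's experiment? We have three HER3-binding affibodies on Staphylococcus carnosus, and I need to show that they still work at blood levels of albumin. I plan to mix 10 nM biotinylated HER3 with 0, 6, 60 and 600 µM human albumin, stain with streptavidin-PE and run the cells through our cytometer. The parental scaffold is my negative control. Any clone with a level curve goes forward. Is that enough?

You need one more strain in particular: a HER3 binder that does not recognize albumin, ideally built on another scaffold. Run it at every albumin concentration.

Near blood levels, albumin can push up the PE signal of HER3 binders generally while your parental cells remain dark. A level curve could therefore be a partly inhibited clone, and subtracting the parent would never tell you. Support for this comes from little data, so let the new strain show how large it is in your hands.

Add 150 and 300 µM points and a binder of an irrelevant target, and verify that your display tag does not bind albumin.

Read the controls first. Climbing negatives suggest nonspecific staining. If they stay low and your affibody climbs with the reference, report retained binding, without claiming better affinity. If it lags behind or drops, suspect competition.

To quantify this, calculate S = (PE − background)/display, R = S(albumin)/S(no albumin) and Q = R(affibody)/R(reference). Advance clones with Q near one. Q is an unvalidated approximation that assumes equal enhancement, so match occupancy where possible and try a second reference.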